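An enzyme chemist would assume that protein which survives washing is on its particles for good. Yet enzyme held on zeolite by a peptide, and only lightly crosslinked, comes off in a releasing solution. The particles lose activity because the enzyme has left.

Similarly, a filter freshly coated with molybdenum disulfide looks finished, but unless briefly dried, its coating can float away in storage water, probably because contact was poor. Both layers survive preparation and fail in a later liquid.

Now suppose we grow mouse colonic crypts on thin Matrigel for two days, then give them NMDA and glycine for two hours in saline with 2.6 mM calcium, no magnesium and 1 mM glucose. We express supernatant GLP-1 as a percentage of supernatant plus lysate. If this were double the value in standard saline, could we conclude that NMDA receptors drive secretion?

Here too, something stuck down meets an unfamiliar liquid, and whatever lets go is missing from the final measurement. Our coating is the crypts, and losing half their lysate would nearly double the percentage with no extra secretion. So we couldn't.

Established crypts can detach rapidly without Mg²⁺, even with calcium present, probably because integrins need it. The evidence is thin, but tolerance in the GLUTag cell line is no reassurance. Keep 1.2 mM Mg²⁺ in washes and stimulations. That leaves much of the receptor blocked, so try less on spare wells, counting the same fields before and afterwards, and lower it only if the crypts stay.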